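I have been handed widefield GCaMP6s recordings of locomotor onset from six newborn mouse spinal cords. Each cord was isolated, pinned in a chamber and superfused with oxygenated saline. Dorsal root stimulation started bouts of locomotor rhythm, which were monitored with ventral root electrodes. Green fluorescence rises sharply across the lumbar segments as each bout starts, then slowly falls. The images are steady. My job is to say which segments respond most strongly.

Hemoglobin absorbs both the blue light going in and the green light coming out, so changing blood content can pass for a calcium response. In a running mouse viewed through cleared skull, that can yield a quick rise and slow fall even with GFP alone. In that setting I would want matched GFP animals, whether or not I had a 405 nm channel.

Does it apply here? These cords sit in saline with no circulation. Starting a bout cannot move blood into or out of the light path, so I have no reason to request a control cohort for blood absorption.

I will proceed normally. I will outline each segment, subtract background and check the quiet periods for bleaching. Taking F0 from just before stimulation, I will calculate (F − F0)/F0 and align bouts to the first ventral root burst. Then I will average over a fixed early window within each cord and compare segments as paired measurements across the six cords. I can read the rise as calcium activity.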